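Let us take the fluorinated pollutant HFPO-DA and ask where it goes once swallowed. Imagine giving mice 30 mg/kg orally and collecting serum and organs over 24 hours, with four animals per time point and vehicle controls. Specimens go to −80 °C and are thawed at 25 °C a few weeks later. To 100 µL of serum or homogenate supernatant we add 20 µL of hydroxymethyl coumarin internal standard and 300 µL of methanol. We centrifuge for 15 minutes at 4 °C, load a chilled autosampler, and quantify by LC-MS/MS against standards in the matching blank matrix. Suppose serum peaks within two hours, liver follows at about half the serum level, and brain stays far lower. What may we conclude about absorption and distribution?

We notice first that the internal standard is a coumarin, chemically quite unlike a fluorinated ether acid. It will correct for volume and injection differences, but it need not share the analyte's recovery or its suppression in the electrospray source. Since we are comparing serum with liver and lipid-rich brain, could a difference in signal pass for a difference in concentration?

It could if we read every tissue against one solvent curve. Here, however, each specimen is read against standards in its own blank matrix. If brain extract halves the signal, it halves the signal of the brain standards too, and the effect cancels. What remains is variation between individual specimens, roughly 10 to 20% in a typical assay of this kind. That could shift the liver ratio a little, but it would neither erase the time course nor turn a high brain concentration into a very low one. We can take the pattern as measured.

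We conclude that HFPO-DA is absorbed rapidly from the gut, since serum reaches its peak within two hours. It distributes readily to the liver, where a tissue-to-serum ratio of about 0.5 is more than the blood held in that organ would explain. The liver is thus substantially exposed, although it does not concentrate the compound above serum over this period. Entry into the brain is limited, and some of the little we find there may simply be in its blood vessels.

This fits the chemistry. At physiological pH the compound is an anion that binds albumin, so it tends to remain in plasma and extracellular fluid and crosses the blood-brain barrier poorly. After a single oral dose of 30 mg/kg, then, we have fast absorption and uneven distribution, with serum highest, liver at about half that level, and brain largely spared.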